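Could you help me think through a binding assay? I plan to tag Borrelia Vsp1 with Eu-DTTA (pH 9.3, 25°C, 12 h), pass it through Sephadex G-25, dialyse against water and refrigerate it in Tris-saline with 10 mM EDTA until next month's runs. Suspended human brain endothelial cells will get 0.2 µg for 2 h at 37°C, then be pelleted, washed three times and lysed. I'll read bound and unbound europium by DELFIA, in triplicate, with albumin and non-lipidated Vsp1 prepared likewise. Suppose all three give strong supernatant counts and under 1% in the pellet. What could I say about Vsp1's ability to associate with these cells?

The obvious reading is that Vsp1 associates with these cells no better than albumin does, with or without its lipid. That depends on the europium still being attached to the protein, because DELFIA detects the metal wherever it is.

G-25 and dialysis should remove most leftover label, but the storage buffer comes afterwards. DTTA holds europium loosely enough for it to exchange, and 10 mM EDTA is a strong competitor, probably in roughly thousandfold excess or more. Over a month, even in the cold, expect it to take much or most of the metal. Eu-EDTA will stay in the supernatant and wash away from the cells, while any stripped Vsp1 that binds will be invisible. All three preparations would give your pattern whether or not they bound.

You could therefore say nothing about Vsp1's association from this result. Label fresh protein, store it in Tris-saline without EDTA, and confirm by gel filtration just before use that the counts elute with the protein.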